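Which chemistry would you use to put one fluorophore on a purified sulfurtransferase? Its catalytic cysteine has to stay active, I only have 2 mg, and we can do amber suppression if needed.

I'd use amber suppression and tetrazine ligation, which avoids copper and thiol-directed reagents. Put trans-cyclooctene lysine at a surface site far from the catalytic cysteine. Label 20 to 50 µM protein with two to three equivalents of methyltetrazine dye at pH 7.4 for 30 to 60 minutes, then desalt. Remove reductant and sulfur donors beforehand.

That means a fresh expression, so keep your 2 mg for controls. If it already has an N-terminal glycine, try sortase labeling first and skip the cloning.

Avoid maleimides, and be wary of DBCO and BCN, which can react with thiols and persulfides.

Pilot with 50 µg, confirm one dye by intact MS, and compare activity with unlabeled enzyme. Wild type given the same dye should stay unlabeled.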